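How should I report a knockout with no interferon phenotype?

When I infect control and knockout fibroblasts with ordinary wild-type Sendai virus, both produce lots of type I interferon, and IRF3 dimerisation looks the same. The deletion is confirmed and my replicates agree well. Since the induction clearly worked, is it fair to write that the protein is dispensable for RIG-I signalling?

For now, write only that interferon was unchanged for that virus, dose and time. A big response doesn't establish that your assay can see a partial contribution. Fibroblasts lacking TRAF6 can look just like yours, although TRAF6 participates in the pathway. That is a single example, so nobody knows how often this happens.

The most useful check is to compare your virus directly with established strains defective in the C or V antagonist. Also try something unrelated, such as Newcastle disease virus, and transfect in vitro-transcribed double-stranded RNA to take viral proteins out of the picture.

Then look beyond IRF3, which can behave normally while other branches falter. Test saved medium for IL-6 and follow up a drop with IκBα transcripts to confirm an NF-κB problem. For IRF7, track secreted IFNα and transcripts of subtypes other than α4. Start early, because the RNA difference may flip by 24 hours.

Defects with several stimuli that vanish when you restore the protein support a role. If everything stays normal, "dispensable in these fibroblasts" is reasonable, allowing for redundancy.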